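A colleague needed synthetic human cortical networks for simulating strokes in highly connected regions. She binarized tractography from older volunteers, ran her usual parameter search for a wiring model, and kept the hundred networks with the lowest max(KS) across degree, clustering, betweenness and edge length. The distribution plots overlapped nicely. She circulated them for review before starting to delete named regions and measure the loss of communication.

The fitting is conventional, but these lesions require hubs in the right anatomical places, and the plots cannot show that. When edges are relocated without changing their lengths, max(KS) punishes short relocations hardest, almost wholly through clustering. Long relocations cost less while displacing more hubs. Her selection thus favoured realistic neighbourhoods, and a simulated stroke in a true hub could strike an unremarkable node.

Before deleting anything, she should calculate each candidate's degree rank correlation with the measured network. She should also split edges at about 30 and 90 mm and tabulate, per band, the share of real edges recovered and the share of synthetic edges that are false. The longest band deserves the closest reading, since recovery there may be under a tenth despite a good score.

Pairs of her volunteers, at the same parcellation and density, provide the standard. Candidates should reach their range on both max(KS) and degree correlation. If none does, picking a different hundred is unlikely to help, and she should revisit the wiring rule. The present set remains usable for questions about distributions alone.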